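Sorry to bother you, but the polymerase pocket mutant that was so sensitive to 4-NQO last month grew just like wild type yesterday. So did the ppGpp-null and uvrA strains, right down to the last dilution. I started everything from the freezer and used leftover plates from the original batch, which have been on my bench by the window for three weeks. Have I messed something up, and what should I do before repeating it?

It's almost certainly the plates. 4-NQO is light sensitive, and three weeks at room temperature by a window could easily have inactivated it. The uvrA strain is the giveaway, since it should be killed at doses that wild type tolerates. Yesterday's run therefore says nothing about your mutant and doesn't undermine last month's result. Your controls did their job.

Discard the leftover plates as hazardous waste and pour new ones. Make fresh 4-NQO stock unless yours has been kept frozen and dark. About 10 mM in DMSO is convenient, stored at minus 20 °C in foil-wrapped, single-use aliquots. It's a potent mutagen, so handle the powder in a hood. Add it once the agar has cooled to about 50 to 55 °C, mix well, let the plates set and dry away from light, and use them within a day or so.

For the repeat, use last month's medium and concentration, plus half and double that dose in case the new stock differs in potency, and a solvent-only plate. Streak all four strains fresh, grow them to the same phase as before, match their ODs and spot tenfold dilutions together on each plate. Incubate in the dark. It's also worth checking that the ppGpp-null culture still fails to grow on minimal medium without amino acids, since that strain readily picks up suppressors.

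Only score the mutant if uvrA is clearly sensitive and wild type grows. If uvrA still survives on fresh plates, recheck the dilution arithmetic and give the strain a quick UV test. If it's UV sensitive, replace the 4-NQO powder, and if it isn't, get a verified stock of the strain.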